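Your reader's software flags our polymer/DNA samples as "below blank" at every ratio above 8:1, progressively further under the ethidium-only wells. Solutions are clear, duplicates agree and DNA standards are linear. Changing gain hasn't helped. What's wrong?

Most likely the polymer itself is quenching the ethidium, as some cationic copolymers do even without DNA, so the ethidium-only wells aren't the right blank. The flag means your samples' signal is lower than the assigned blank. Linear standards and agreeing duplicates argue against a reader fault, and gain scales samples and blanks together.

Once the polymer has displaced the ethidium, the remaining signal is mostly free dye, so anything reducing that takes you below blank. First check whether adding more polymer increases the volume or replaces dye-containing buffer. If so, keep final volume and ethidium concentration identical throughout. The polymer's solvent could also quench the dye, and anything coloured may absorb some light.

To separate these, run the same polymer additions at every ratio with ethidium but no DNA, alongside matching additions of polymer solvent alone. If both series fall, correct the dilution or prepare the polymer in assay buffer at matched pH. If only the polymer series falls, subtract each polymer-plus-dye reading from its corresponding sample, then divide by free DNA minus the ethidium-only blank. Export raw values for this so the blank isn't subtracted twice. If neither falls, remake the original blanks, which may contain stray DNA or extra dye.

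Judge binding from where the corrected curve levels off, which may not be 8:1. Quenching lowers the true background, so a sample that reads the same as ethidium alone can still contain dye-accessible DNA. The correction is approximate, since bound and free polymer may quench differently, so confirm binding by gel retardation.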